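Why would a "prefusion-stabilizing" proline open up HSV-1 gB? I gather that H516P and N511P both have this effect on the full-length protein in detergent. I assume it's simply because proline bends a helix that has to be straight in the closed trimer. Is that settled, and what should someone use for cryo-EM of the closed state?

Both prolines do trap the open, primed state, but your explanation is likely rather than proven. The central helix is straight in closed and postfusion gB alike, so a proline would disfavor both and leave the kinked, open form. Disturbed packing within the helix bundle could also account for it.

Your choice of construct is the same either way. Leave out both prolines. For native detail, image wild type, which is around three-quarters or more closed. For a uniformly closed sample, accept some local distortion of the residue 392 loop and use the S392C/A527C disulfide.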